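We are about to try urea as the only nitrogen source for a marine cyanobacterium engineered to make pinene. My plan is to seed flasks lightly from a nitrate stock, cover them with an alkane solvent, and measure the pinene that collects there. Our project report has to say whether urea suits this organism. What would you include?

Above all, compare solvent added at seeding, at 72 hours and never, on both urea and nitrogen-matched nitrate. In Cyanothece PCC 7425, immediate dodecane largely spares growth on nitrate but cuts growth and limonene in dilute urea cultures, and waiting partly relieves this. For now, you can safely write, "Early solvent contact may understate our yield on urea." Claiming that a delay protects your organism would overreach, as would blaming urea without solvent-free flasks. Pick the timing that recovers the most pinene per culture volume, and judge urea on that schedule.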